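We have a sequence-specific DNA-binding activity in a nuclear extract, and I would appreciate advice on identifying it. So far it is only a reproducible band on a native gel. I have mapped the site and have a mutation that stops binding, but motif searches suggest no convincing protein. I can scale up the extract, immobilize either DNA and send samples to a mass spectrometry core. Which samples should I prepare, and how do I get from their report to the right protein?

Prepare two samples that have each been through two sets of beads:

| Sample | First beads | Fresh beads for the supernatant |
|---|---|---|
| Experimental | Mutant | Wild-type |
| Control | Wild-type | Mutant |

A direct, one-round comparison can return so many nonspecific proteins that yours is lost among them. Subtracting the control is risky too, because mutant DNA retains a little genuine factor. In the arrangement above, the first beads act as a preclear for both samples, and the control also leaves its factor behind there.

Begin with your most active source and fractionate it, so that other DNA binders do not obstruct capture. Put it in the salt conditions of your shift assay, with poly(dI-dC). A reasonable trial concentration is 15 µg/mL, but titrate it, as the requirement falls with purity.

Set out four bead portions, two per sequence, with the same DNA load. Add half the material to each of the first beads and allow about an hour in the cold. Collect the unbound liquid and assay it. You want a strong experimental shift and hardly any control shift. If the control is insufficiently depleted, increase the beads or repeat that round in both arms.

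Now incubate each liquid with its second beads. Wash both sets the same way and step up the salt, to 1 M KCl if needed. Find the active experimental fraction, check that its control partner is inactive, and submit that pair.

The report will still contain contaminants. Favor experimental hits with high spectral counts and many distinct peptides, even without a recognizable DNA-binding domain. Translate them in vitro and try mixtures as well as single proteins, because binding may require a complex. A correct assignment should reproduce your band and its competition behavior, and antibodies should supershift the native band.

This procedure has not been widely validated, so rely on those intermediate assays. It will not suit a factor that is substantially removed by mutant beads or decays over two incubations.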